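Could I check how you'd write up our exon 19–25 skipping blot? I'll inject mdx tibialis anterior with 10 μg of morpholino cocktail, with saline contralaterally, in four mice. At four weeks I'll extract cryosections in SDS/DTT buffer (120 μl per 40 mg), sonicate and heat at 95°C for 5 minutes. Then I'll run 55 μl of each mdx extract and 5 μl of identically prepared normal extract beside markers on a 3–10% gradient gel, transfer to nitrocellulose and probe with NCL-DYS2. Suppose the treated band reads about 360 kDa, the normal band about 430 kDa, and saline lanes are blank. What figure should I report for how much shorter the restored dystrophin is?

Subtracting the bands gives 70 kDa, but let's compare that with what the skip removes. Exons 19–25 total about 1,140 nucleotides, or 380 amino acids, which is roughly 44 kDa. You'd expect a protein of about 383 kDa from the normal 427 kDa, so the blot shows around 25 kDa more shortening than the sequence explains.

Could the unequal loading account for that? At 40 mg per 120 μl, your 55 μl represents roughly 14–18 mg of muscle, which could mean 2 mg or more of protein. That is a heavily overloaded lane, with eleven times the load of the normal one. So much myosin and other protein can distort the lane and displace nearby bands. At this size, where migration is compressed and markers are sparse, a small displacement can read as tens of kilodaltons. The effect falls almost entirely on the treated lane, so it won't cancel, and I wouldn't trust its size or direction without a control. The blank saline lanes support real restoration, but they have no band to show how dystrophin runs under that load.

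I'd mix 5 μl of normal extract with 50 μl of saline-treated mdx extract and run it beside the treated sample. Spiking normal extract into a treated sample would also show whether the two forms separate within one lane. Lower the total load if the signal allows. I'd also sequence the RT-PCR product to confirm that exon 18 joins exon 26, since additional skipping could give a shorter protein.

Don't report 70 kDa as the shortening. Say that treatment restored a dystrophin band of about 360 kDa apparent mass under unequal loading, and that the predicted loss from skipping exons 19–25 is about 44 kDa, subject to confirming the junction.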